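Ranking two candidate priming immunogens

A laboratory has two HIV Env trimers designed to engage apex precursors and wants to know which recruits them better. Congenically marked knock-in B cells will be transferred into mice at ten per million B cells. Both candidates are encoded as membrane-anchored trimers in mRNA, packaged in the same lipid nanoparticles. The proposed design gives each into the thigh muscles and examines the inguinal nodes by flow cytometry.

Recruitment data arise when transferred precursors encounter their epitope, compete with host B cells, and expand in germinal centers (GCs). The donor share thus depends on delivery as well as antigen design. Delivery can mislead when soluble apex trimer is given in Sigma adjuvant, which may prime rare cells poorly from muscle despite working intraperitoneally. Such a protein needs an intraperitoneal group with a spleen readout before it is declared inactive.

Here, both candidates are mRNA-LNPs, a format that primes well intramuscularly. Neither group receives adjuvanted soluble protein, so the proposed design is sound. Keeping route and tissue identical is what allows a difference to be assigned to the constructs.

1. Transfer the cells, and verify their frequency in the spleens of spare recipients.
2. Assign mice randomly to the candidates, and immunize 24 hours after transfer.
3. Inject 10 μg of mRNA-LNP in a total of 100 μL into the thigh muscles, observing approved volume limits. Use the same sites and handling for both groups.
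4. Harvest inguinal nodes on day 13. Include a day 42 cohort if persistence affects the choice.
5. Gate on GC B cells, identify donor cells by their congenic marker, and express them as a percentage of that gate for each mouse.
6. Confirm that donor cells bind the antigen probe but not its epitope-knockout counterpart, and measure epitope-specific serum IgG as supporting evidence.
7. Compare the groups with the mouse as the unit of analysis, and repeat the experiment independently.

The candidate that consistently gives the larger specific donor response is the better primer under these conditions. Its advantage may come from expression as well as binding, since both are properties of the construct. The ranking applies to the precursor line and frequency tested, and an additional injection route is not needed to establish it.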